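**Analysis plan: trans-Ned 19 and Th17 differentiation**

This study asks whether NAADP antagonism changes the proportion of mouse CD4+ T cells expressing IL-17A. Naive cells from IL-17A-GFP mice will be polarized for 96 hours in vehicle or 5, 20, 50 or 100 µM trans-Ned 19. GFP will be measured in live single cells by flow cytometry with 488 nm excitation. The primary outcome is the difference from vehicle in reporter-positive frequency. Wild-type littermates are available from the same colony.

The conventional analysis would copy one vehicle-derived gate to all samples. However, trans-Ned 19 can appear in the GFP channel even with the UV laser off, carrying negative cells over that gate and producing a repeatable, dose-dependent false increase. This behavior has been reported by only one laboratory and has no general correction factor, so we will measure it on our cytometer.

1. **Controls.** Wild-type cells will receive vehicle and all four concentrations. Their activation, exposure time, washes and acquisition settings will match those of the reporter cells. The rest of the analysis depends on these controls.
2. **Acquisition.** The UV laser and its channels will remain unused. All other detectors will be inspected for compound signal.
3. **Gating.** We will draw five gates, each at the 99.5th percentile of one wild-type condition. Reporter samples will be scored only against the gate for their own concentration. A common gate will suffice only if wild-type cells show no shift at any dose.
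4. **Intensity.** Because positive cells also gain background, we will subtract the corresponding wild-type median on a linear scale.
5. **Cross-check.** The fraction of treated wild-type cells above the vehicle gate gives the false-positive rate, f. Using the reporter fraction observed with that same gate, we will calculate (observed − f)/(1 − f). Provided true positives exceed the gate, this should roughly match step 3. If f climbs as much as the observed fraction, background could explain the increase.
6. **Proliferation.** Division will be tracked throughout. We expect partial inhibition at 50 µM and arrest at 100 µM, so these doses will be interpreted separately.
7. **Confirmation.** Real induction can coexist with background. Any remaining effect will be tested by IL-17A ELISA and with the antagonist BZ194 at roughly tenfold higher concentrations.

If a matched control is lost, a modest increase at that dose will be recorded as unresolved and the experiment repeated.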